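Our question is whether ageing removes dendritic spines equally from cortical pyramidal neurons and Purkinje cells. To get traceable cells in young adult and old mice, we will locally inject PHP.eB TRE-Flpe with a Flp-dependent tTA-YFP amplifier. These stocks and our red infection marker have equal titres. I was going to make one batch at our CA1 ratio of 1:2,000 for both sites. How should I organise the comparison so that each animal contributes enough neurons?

Prepare a separate mixture for each region before allocating the aged animals. Fluorescence requires enough leaky Flpe to start a feedback loop, and the driver dose needed varies with cell type. Your single batch would probably undersupply cortex and leave almost no Purkinje cells to measure.

Centre the cortical pilot on 1:300, flanked by 1:100 and 1:1,000. Centre the cerebellar pilot on 1:30, flanked by 1:10 and 1:100. Support for the cerebellar value is slim, so replicate it with your stocks.

For the central mixtures, add 1 µl of driver, diluted a hundredfold for cortex or tenfold for cerebellum, to 3 µl amplifier and 1 µl half-strength marker. Alter only the driver for the flanking mixtures, since switching on is steeply sensitive to genomes per cell.

Deliver about 250 nl, wait three weeks and score YFP among marker-positive target cells. Choose ratios giving separable arbors slightly off centre, and confirm them in old mice. Then count spines blind to age, treating the animal as the replicate. Your pilot yield will show how many sections to collect.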